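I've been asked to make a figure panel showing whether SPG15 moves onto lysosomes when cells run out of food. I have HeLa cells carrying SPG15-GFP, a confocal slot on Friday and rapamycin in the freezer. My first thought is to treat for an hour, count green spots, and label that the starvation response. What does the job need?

In HeLa cells, SPG15 goes onto lysosomes with starvation and comes off with rapamycin, even though both turn mTORC1 down. My shortcut would give the panel the wrong sign. I therefore need three groups handled together: fed, 200 ng/ml rapamycin in medium, and washed three times into PBS with calcium and magnesium, each for 1 h at 37°C. I'll co-stain mTOR, expecting it to leave lysosomes only in starved cells. On Friday I'll count spots at one threshold, plot each treatment against fed, and reserve the label "starved" for the PBS group.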